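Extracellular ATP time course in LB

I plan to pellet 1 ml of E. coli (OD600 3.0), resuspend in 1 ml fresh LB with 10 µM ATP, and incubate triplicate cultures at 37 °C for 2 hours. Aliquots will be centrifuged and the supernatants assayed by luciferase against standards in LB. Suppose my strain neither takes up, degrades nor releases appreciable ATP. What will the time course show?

The ATP starts as 10 nmol in 1 ml of broth. The pellet and its trapped liquid add only a few microlitres to a few tens of microlitres, so dilution is a few percent at most and is already present at time zero. With uptake, degradation and release by the cells excluded, the remaining routes are chemical breakdown, loss during sampling and a change in assay response.

Breakdown in warm broth would need a half-life of several hours or less to produce a clear decline. Uncatalysed ATP hydrolysis near neutral pH at 37 °C is far slower, with a half-life of roughly weeks or longer. Autoclaving inactivates the phosphatases in the broth ingredients, and the modest metal content of LB will not close that gap. The loss over two hours should be roughly a percent or less.

At centrifugation, ATP remains in the supernatant. It is small, soluble and negatively charged, with little tendency to bind the negatively charged cells or the tube at this concentration. Removing aliquots reduces the volume without changing the concentration, and intracellular ATP leaves with the pellet.

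At the luciferase step, standards in LB account for the suppression of light by the broth's salt and colour. The match becomes slightly imperfect as a dense culture consumes nutrients and shifts the pH, but the salt and colour hardly change, and a buffered reagent in the usual excess absorbs most of the pH difference. Any resulting drift should be small, and spiking a late supernatant with ATP would measure it if one appeared.

The time course should therefore be essentially flat at about 10 µM for the full two hours, within ordinary assay scatter. A substantial, progressive fall would point to the strain consuming ATP after all, since warm LB alone would not account for it.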